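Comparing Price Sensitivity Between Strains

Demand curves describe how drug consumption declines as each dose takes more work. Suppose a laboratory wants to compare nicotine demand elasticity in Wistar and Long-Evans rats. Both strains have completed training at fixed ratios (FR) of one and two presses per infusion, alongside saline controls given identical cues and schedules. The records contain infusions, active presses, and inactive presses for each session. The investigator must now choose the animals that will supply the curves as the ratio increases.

An elasticity estimate describes only the animals admitted to it. Requiring lever preference by FR 2 restricts the curves to early discriminators and can exaggerate a strain gap in acquisition. Some rats take ample nicotine yet favor the active lever only when it becomes costly.

Admission should therefore rest on intake and a patent catheter. In rolling three-session windows, compare each rat's mean infusions with the upper 95% confidence limit for its strain's concurrent saline group: mean + t × SD/√n, with n controls and n − 1 degrees of freedom. A fixed cutoff ignores how much responding occurs without drug.

Rats above the limit whose active presses average at least twice their inactive presses have already acquired. Escalate the others above the limit too. Those reaching 2:1 in a prespecified window are late acquirers and belong in the curves, while those that never do are non-acquirers. Because price suppresses consumption, the intake test is not repeated.

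This practice has little direct evidence behind it. Fit elasticity with and without late acquirers to see whether the strain comparison depends on them.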